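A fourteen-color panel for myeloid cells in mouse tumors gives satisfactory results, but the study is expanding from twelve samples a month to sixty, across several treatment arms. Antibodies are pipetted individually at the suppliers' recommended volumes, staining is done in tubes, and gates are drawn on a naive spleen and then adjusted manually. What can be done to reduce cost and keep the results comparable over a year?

Titrate every antibody on digested tumor first, since many work at a quarter of the recommended amount or less. Then stain two million cells in 50 µl in 96-well plates, using Fc block and a fresh master mix, with Brilliant Stain Buffer if needed. Compare plates against tubes once, and buy single lots for the year, especially tandems.

Replace the spleen gates with a template built on tumor and fluorescence-minus-one controls, because autofluorescence and marker expression differ substantially. Fix the digestion protocol and hold the cytometer to bead target values.

Spread treatment arms across every run, and include an aliquot of frozen pooled tumor cells to reveal drift. Neutrophils freeze poorly, so check those against fresh control tumors. Make any remaining gate adjustments per batch, blind to treatment.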